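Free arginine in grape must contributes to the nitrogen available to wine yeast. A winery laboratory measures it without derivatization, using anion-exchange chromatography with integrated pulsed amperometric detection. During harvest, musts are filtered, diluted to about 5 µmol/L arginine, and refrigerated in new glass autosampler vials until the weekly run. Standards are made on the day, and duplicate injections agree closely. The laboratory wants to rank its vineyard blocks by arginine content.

Most analysts would first check a fresh blank and perhaps allow for adsorption onto glass. Both miss the larger problem. Arginine is barely retained, and unwashed glass gives a co-eluting peak that grows during storage. Expect roughly half a micromole per liter of apparent arginine at first and two to three after a refrigerated week. Monday's must could therefore outrank an identical Friday sample, and fresh standards cannot cancel the difference.

Fill glass and polypropylene vials with pure water, and inject them fresh and after the longest holding time. Convert the signal at arginine's position to a concentration, b. At true in-vial concentration C, the bias is about 100 × b/C percent, so staying below 5% requires C above 20b. Your own value matters because the evidence is limited and the substance unidentified.

Use polypropylene for samples, standards, and blanks, expecting at most a slight, stable negative signal. Finally, spike must at three levels, aiming for 90–110% recovery, and confirm its peak by an independent separation, since juice components may also elute early.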